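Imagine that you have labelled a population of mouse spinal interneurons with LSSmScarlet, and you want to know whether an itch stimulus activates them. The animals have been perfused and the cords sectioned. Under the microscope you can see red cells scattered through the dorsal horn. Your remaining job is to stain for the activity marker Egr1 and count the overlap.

The usual recipe is to quench tissue peroxidase and then amplify with tyramide, and its flaw is that you can quench your reporter too. A mere 0.3% hydrogen peroxide, for fifteen minutes on the bench, can black out those interneurons. The bottom of the customary range is already too much.

So design that step out. Give three five-minute PBS washes, an hour in 5% normal serum with 0.3% Triton X-100, your primary, and then a far-red secondary.

What if you really need tyramide? Skip the block, and judge endogenous background on a section without HRP conjugate. Develop quickly, because that buffer holds a trace of peroxide, and we don't know what dose is safe. If background demands a block, photograph your interneurons first and align the pictures later.

Evidence in fixed tissue is slim, so check for yourselves. Image the same cells before and after, at matching settings, with a buffer-only control. Subtract background, divide after by before, and make sure you can still find the faint ones.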